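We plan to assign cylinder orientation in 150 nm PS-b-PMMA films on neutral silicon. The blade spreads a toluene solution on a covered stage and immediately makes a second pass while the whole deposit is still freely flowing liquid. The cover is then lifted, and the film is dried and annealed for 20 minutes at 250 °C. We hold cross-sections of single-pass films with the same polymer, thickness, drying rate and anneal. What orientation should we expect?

The natural first choice is to predict from the single-pass films of equal thickness, and that is the right choice here.

That comparison can fail when a second coat goes onto a dried first coat that survives recoating. On heating, the two layers can apparently form domains separately before their boundary heals, selecting an orientation that persists. Our second pass moves through freely flowing solution, however, and the deposit dries only once. It enters the anneal as one layer, with no buried boundary.

We will therefore expect the orientation seen in the existing 150 nm references. We will measure dry thickness at several positions by ellipsometry, exclude the edge beads, and anneal as scheduled. We will then image the surface and a cleaved edge, using metal oxide infiltration of the PMMA and polymer removal for contrast. Each field will be classed as vertical, horizontal or mixed by the criteria used for the references.

Half-thickness controls are unnecessary. If the films disagree with the references, we will first check thickness, substrate neutrality and hotplate temperature.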